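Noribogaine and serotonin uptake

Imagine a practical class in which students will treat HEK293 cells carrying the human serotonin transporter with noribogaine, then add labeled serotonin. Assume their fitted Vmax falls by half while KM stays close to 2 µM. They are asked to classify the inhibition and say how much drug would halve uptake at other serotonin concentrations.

These curves invite the answer "noncompetitive, so the same amount." However, noribogaine's IC50 is about three times lower at 10 µM serotonin than at 0.1 µM when the higher concentration also accompanies preincubation.

Determine uptake IC50 at both concentrations, with and without serotonin pretreatment, always preincubating with the drug for 10 minutes. Only precisely constant values justify the noncompetitive label. Conclude that there is an uncompetitive component if potency rises with serotonin under both protocols, and that prior exposure matters if it rises only after pretreatment.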